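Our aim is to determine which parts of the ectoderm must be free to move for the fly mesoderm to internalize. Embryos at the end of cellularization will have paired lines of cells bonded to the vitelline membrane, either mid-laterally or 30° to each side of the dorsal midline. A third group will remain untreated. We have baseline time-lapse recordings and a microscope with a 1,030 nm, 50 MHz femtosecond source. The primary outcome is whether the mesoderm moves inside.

Focal depth will be standardized before anything else, because it determines whether the bond survives the experiment. We will target the interface between the epithelium and the vitelline membrane. Aiming within the apical cytoplasm, even 2–5 μm below the tissue surface, gives a bond that holds briefly and then separates. The mesoderm could then internalize and falsely suggest that ectoderm movement is unnecessary.

1. We will fill the back aperture of a 1.1 NA water objective and start with about 200 mW there, using 40 ms exposures.
2. We will focus on the apical surface, as near the vitelline membrane as possible, and record that position.
3. We will lay each line parallel to the anterior–posterior axis, refocusing as the interface curves. We will allow about 12–20 seconds per 150 μm line.
4. We will film through the whole period of invagination. Lateral ectoderm starts its roughly 35 μm ventral shift only about six minutes after ventral cells lose 20% of their apical area. Before that, weak and durable bonds look alike.
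5. We will make a kymograph across each line and score resumed ventral movement as release. Left and right will be scored independently, since losing one side can allow delayed invagination.
6. We will treat a line as stationary only up to its release and end that embryo's constrained analysis there. Subsequent internalization will not count as occurring under restraint.
7. If lines release, we will correct the focal depth before altering power or exposure.

With attachment intact, we expect mid-lateral lines to permit apical constriction but prevent internalization between them. The dorsal pair lies within roughly 45° of the dorsal midline and should generally permit internalization.

The depth recommendation is practical experience, with no established failure rate. Tissue under tension can also tear away, so every embryo will be checked. A change of optics, stage or species will require recalibration.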